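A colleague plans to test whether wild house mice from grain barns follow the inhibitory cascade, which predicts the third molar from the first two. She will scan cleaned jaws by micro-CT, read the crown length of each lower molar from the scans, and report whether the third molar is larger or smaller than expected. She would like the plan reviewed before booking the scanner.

Record maximum width as well, and run the test on both length and length-times-width area, using identical jaws. For each measure, compare M3/M1 with 2(M2/M1) − 1, where M1 to M3 are the molars from front to back, and state the direction. In cotton mice, the same third molars exceed the prediction by length and fall short by area, and neither measure has been shown to be better. Whether house mice do this is an open question that lengths alone cannot answer. Book the scanner, and add three widths per row.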